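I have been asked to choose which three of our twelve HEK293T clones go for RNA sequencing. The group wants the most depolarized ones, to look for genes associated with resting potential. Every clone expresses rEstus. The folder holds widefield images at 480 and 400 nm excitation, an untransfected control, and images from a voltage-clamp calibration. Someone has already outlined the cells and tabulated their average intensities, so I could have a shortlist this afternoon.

The shortlist depends on whether a low ratio really means depolarization. Those averages include the interior, where sensor in presumably acidic compartments can shine at 400 nm while staying dark at 480 nm. A tenth more F400 can mimic roughly 10 mV of depolarization, so I might end up sequencing the clones that retain the most sensor inside. The untransfected control has no sensor to subtract, and calibration absorbs only average contamination.

I will return to the images, trace each thin rim at 480 nm, and delete stretches that are poorly localized or touch spots at 400 nm. From those same pixels I will calculate R = (mean F480 − background480)/(mean F400 − background400). The clamped cells need identical treatment before I refit their sigmoid, provided optics and buffered pH match. Then I can convert and rank, flagging values near the plateaus.

Support for this region choice is only qualitative, so I will also widen the bands. If R falls as interior enters, the narrow bands decide the shortlist.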